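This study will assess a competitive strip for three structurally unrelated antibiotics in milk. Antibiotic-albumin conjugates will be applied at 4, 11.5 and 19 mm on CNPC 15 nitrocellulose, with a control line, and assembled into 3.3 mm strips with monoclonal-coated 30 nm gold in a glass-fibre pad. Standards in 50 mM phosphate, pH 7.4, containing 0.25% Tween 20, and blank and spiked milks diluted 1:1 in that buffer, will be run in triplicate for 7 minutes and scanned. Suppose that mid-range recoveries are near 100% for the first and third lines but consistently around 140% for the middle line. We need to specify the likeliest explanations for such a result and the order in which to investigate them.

In a competitive strip, 140% recovery means that the middle line is paler than the buffer calibration predicts. Because the lines on either side read correctly, the cause probably belongs to that analyte or its antibody and conjugate. The intensity change need not be large: on a typical curve with a slope near one, a 1.4-fold concentration error at the midpoint corresponds to a fall from 50% to roughly 42% of the blank signal.

Slower wicking of milk deserves consideration, since 1:1 diluted milk is perhaps 20–50% more viscous than buffer. However, the same liquid crosses all three lines, and a flow effect should bias them together or progressively with distance. To explain this result, it would have to alter binding at 11.5 mm while sparing both 4 and 19 mm. That requires unusually different kinetics for the middle antibody, and correct recovery at the farthest line also argues against incomplete development at seven minutes. Flow is therefore an unlikely cause.

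Cross-reaction is similarly unlikely among unrelated antibiotics, and would largely cancel if standards and spikes contained the same mixture. A selective milk effect is much more plausible, since proteins, fat or calcium need only weaken one antibody's binding to its line by roughly 15–20%.

The likeliest explanation is thus a matrix effect specific to the middle assay, followed by a mismatch between spike and calibrator, then residue in the supposedly blank milk. Investigation should begin with the existing scans, comparing the middle line in blank milk and zero buffer. A paler milk line indicates matrix interference or residue, which independently verified negative milks will separate. Next, buffer and milk should be spiked from one fresh stock, since standards degraded to about 70% would give this recovery. Matrix-matched calibration or greater dilution should follow, and should restore recovery to near 100% if milk is responsible. Single-analyte runs, flow timing and swapping line positions are needed only if the bias persists.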